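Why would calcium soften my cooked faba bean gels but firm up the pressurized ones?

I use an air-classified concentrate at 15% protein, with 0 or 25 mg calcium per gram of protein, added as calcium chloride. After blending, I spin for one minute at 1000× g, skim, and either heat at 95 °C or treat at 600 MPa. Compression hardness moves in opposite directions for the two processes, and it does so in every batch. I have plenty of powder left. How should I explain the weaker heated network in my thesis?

You have not yet shown that the network is weaker, because hardness also responds to holes. Calcium can weakly gel the suspension, and a storage modulus (G′) of only 10–100 Pa can hold bubbles through your spin. Heat merges them into voids, while pressure shrinks them. That bias repeats in every batch.

Work through the following steps, giving most weight to the comparison in step 5.

1. Measure G′ and the loss modulus G″ before setting. If G″/G′ is below one, the suspension may retain air.
2. Run a strain sweep on the set gels using a roughened plate. Compare G′ within the linear range at 1 rad/s. Voids usually disturb this less than they disturb fracture.
3. Compress matching cores twice. Record hardness and cohesiveness, the second compression's force area divided by the first's.
4. Slice and photograph gels from all four treatments. Electron micrographs show too small an area.
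5. Compare the results. Lower hardness and cohesiveness with steady G′ and larger voids suggest defects. Lower hardness and G′ without voids make a weaker network plausible. A rise in both supports reinforcement, without proving calcium bridging.
6. If voids differ, degas first and then stir in calcium gently. Always remix gently after centrifuging. This control is unvalidated, so confirm that voids decrease before asking whether hardness recovers.

Calcium chloride also lowers pH, so measure it and add a pH-matched control to isolate calcium's effect. Weigh any liquid expelled during setting, particularly under pressure. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), so losing a tenth could take you to nearly 17% and add firmness.

The link between voids and softness rests on visual evidence, and coarse aggregation may contribute too. Keep that possibility open, especially if your gels remain soft once the holes are gone.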